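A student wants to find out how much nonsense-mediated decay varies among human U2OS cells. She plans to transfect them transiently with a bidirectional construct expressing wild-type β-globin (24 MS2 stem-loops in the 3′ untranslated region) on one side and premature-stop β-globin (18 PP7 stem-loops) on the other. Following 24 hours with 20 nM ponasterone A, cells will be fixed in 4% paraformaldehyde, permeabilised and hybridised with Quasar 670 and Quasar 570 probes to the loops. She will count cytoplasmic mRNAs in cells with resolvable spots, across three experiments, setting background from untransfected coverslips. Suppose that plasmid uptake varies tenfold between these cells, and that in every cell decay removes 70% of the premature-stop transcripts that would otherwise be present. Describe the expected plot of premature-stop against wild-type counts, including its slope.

The points should scatter around **a straight line through the origin with a slope of about 0.3**, with wild-type counts on the horizontal axis and premature-stop counts on the vertical axis.

Each plasmid carries both genes under a shared bidirectional promoter, so a cell that takes up more plasmid makes proportionally more of both transcripts. Assuming that the two directions are transcribed about equally, a cell with W wild-type mRNAs would also have about W premature-stop mRNAs without decay. Removing 70% leaves 0.3W. Cells with 50, 200 and 500 wild-type transcripts should therefore have about 15, 60 and 150 premature-stop transcripts. The tenfold variation in uptake spreads cells along the line without changing its slope.

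Could the different tags alter that slope? Eighteen loops may give a dimmer spot than 24, and the dyes differ, but she is counting spots rather than comparing their brightness. Both arrays bind many probes, so single molecules should be detectable in either channel, and each counts once. There is no reason to apply an 18/24 correction. Restricting the analysis to cells with resolvable spots limits undercounting from overlap, and subtracting the untransfected background should keep the intercept near zero.

The points will not lie exactly on the line, because transcription and decay are random events involving limited numbers of molecules. For example, an expected count of 15 has a counting fluctuation of roughly 4, whereas 150 has one of roughly 12, and transcriptional bursts can add more. The ratio will consequently look noisiest in cells with few transcripts, even though their decay efficiency is the same.

Real differences in decay would produce additional fanning out, with cells that escape decay approaching a slope of 1. Here she should see a single band, and one minus its slope recovers the uniform decay efficiency of 70%.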